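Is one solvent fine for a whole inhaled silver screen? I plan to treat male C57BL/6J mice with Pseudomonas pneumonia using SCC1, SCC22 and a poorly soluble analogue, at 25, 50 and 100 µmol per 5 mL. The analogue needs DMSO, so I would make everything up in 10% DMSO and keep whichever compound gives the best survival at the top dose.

That ranking could throw out an effective compound. In 10% DMSO, SCC1 and SCC22 give less benefit as the dose climbs. At a high dose, expect roughly 70 percentage points over sham in water, but about 20 or none in DMSO. An interaction between DMSO and dose is the likely cause, and a DMSO sham cannot cancel one. Those expectations come from separate runs, however, so cohort and inoculum differences may explain part of the gap.

Make up SCC1 and SCC22 in sterile water at all three doses. Dissolve the analogue in DMSO, then dilute with water to the lowest percentage that holds its top dose, and use that throughout its series. Run an infected sham for each vehicle at the same time, and subtract the matching sham's survival from each treated group's.

If the analogue's benefit drops with dose, check airway cell toxicity and try a DMSO-free preparation, such as nanoparticles, before giving up on it. For this screen, rank SCC1 against SCC22 in water and report the analogue separately.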